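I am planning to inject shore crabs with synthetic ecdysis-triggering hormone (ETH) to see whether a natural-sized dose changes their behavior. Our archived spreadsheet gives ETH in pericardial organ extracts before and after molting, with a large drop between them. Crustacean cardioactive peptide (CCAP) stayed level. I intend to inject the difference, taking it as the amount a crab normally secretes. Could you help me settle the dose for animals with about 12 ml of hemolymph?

Those values reflect both what was stored and what the dissector recovered. ETH clusters on the organs' anterior and posterior bars, whose loss from fragile molting tissue can fake about 95% depletion. Evenly distributed CCAP cannot reveal this, because a control must share ETH's location. Unless the bars were verified before extraction, do not use the difference.

Instead, calculate dose = peak concentration × hemolymph volume. The natural peak is roughly 2 nM, so 12 ml needs about 24 pmol. This ignores clearance, so check circulating ETH after injecting.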